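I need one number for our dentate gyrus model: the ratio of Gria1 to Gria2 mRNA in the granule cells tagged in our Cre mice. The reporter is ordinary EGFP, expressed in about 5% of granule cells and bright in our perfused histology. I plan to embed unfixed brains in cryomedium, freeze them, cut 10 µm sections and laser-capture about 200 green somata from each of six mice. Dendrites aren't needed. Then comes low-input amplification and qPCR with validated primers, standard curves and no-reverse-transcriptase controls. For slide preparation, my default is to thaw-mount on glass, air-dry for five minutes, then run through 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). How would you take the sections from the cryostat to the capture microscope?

I need to recognize green somata at the capture microscope and recover their RNA. Quick ethanol and xylene processing protects RNA and dries sections well, but it suits cells identified by morphology or by a stain that stays put. Will my label stay put?

Ordinary EGFP is soluble. It is bright in the perfused histology, where fixative crosslinked it in place before cutting. Here, freezing damages membranes, and a 10 µm section opens most granule somata, which are about that wide. I expect EGFP to start spreading during thaw-mounting and to wash out further in 75% ethanol. Dehydration may dim what remains. With 95% of granule cells untagged, a faint smear gives me no way to choose cells.

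Could I go straight into cold absolute ethanol? That reduces washout, but leaves the mounting thaw and the dimming. Fixing on the slide also comes after the thaw. I want the protein immobilized before freezing.

That costs RNA quality. Still, 200 somata should supply thousands of copies of these abundant transcripts, and short amplicons tolerate light fixation. Unequal recovery or amplification of Gria1 and Gria2 could shift the ratio, though, and qPCR standard curves wouldn't reveal that.

So I would change the preparation before the cryostat. I'd perfuse briefly with 2% paraformaldehyde, cryoprotect in cold RNase-free sucrose, freeze and cut at 10 µm. I'd mount on slides suited to the instrument, dry in a dark desiccator, skip ethanol and xylene, and capture promptly, extracting with proteinase K and heat. Before committing six mice, I'd confirm in one that somata remain distinctly green and lift cleanly, and check that its bulk granule layer gives the same ratio as an unfixed littermate's.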